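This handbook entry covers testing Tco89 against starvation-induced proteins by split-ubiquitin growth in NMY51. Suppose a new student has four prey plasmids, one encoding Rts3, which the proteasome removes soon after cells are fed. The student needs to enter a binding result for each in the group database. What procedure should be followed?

1. Accept clear, controlled positives from ordinary plates, but retest negatives involving unstable partners. Tco89 with Rts3 is missed on ordinary plates, probably because Rts3 is degraded.
2. Pour selective and growth-control SD agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Keep all three, because it is the complete mixture that gives this pair a signal.
3. Pour plain and DMSO/SDS-only plates too, so that an effect of those two additives can be recognized.
4. Spot the pair and control preys on every medium, and score after three days at 30°C. Selective growth of the negative control indicates background.
5. Immunoblot both fusions from each condition, since growth alone cannot show that the prey was protected.
6. Read plates and blots together. Pair-specific growth only on the full mixture, with more prey, supports masking by degradation without excluding other drug effects. Growth without more prey suggests another drug effect.
7. Enter the medium with every score. If neither signal nor prey level rises, enter the pair as unresolved.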